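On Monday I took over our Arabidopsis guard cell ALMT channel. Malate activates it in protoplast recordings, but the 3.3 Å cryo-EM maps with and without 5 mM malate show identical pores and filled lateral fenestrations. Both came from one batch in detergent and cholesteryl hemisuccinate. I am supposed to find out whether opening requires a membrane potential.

Before pursuing voltage, I must rule out the cholesteryl hemisuccinate. Concentrated in micelles, it can slip into fenestrations and claim malate's arginines with its succinate, apparently keeping channels lipid-plugged in both samples. I will purify again, omitting it from solubilization onward, and collect matched datasets with and without malate. Then I will classify each on pore and lipid density without symmetry, watching for lost plugs even where backbones agree. The evidence for this artifact is narrow, so if the omission changes nothing, I will turn to bilayers and voltage.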